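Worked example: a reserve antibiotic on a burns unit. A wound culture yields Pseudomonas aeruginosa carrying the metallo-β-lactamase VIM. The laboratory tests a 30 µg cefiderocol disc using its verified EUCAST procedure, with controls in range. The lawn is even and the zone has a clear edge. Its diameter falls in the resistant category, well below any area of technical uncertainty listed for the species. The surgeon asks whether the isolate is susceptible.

Cefiderocol disc results need particular caution when the organism is a metallo-β-lactamase-producing member of the Enterobacterales, such as Klebsiella pneumoniae with NDM. Those bacteria often have minimum inhibitory concentrations close to the breakpoint, and differences in discs and agar probably help to push susceptible isolates into the resistant category. For them, every uncertain or resistant zone needs confirmation by iron-depleted broth microdilution.

This isolate, however, is Pseudomonas aeruginosa, which does not belong to the Enterobacterales. The excess of false resistance appears to be largely absent in VIM-producing Pseudomonas, and the enzyme alone is no reason to distrust the plate.

The usual reading therefore applies. Compare the diameter with the current Pseudomonas breakpoint, note that the controls passed and the zone is outside any uncertain range, and report the isolate as resistant. The surgeon can then choose treatment from the rest of the panel without waiting for an extra test. The evidence for this species distinction is limited, and a laboratory can check it by comparing both methods on its own isolates during routine verification.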